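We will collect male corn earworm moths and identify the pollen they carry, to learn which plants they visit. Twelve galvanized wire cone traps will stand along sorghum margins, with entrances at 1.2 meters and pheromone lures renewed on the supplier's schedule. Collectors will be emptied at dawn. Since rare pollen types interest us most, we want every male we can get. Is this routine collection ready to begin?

Review: Fading lures are the usual concern, but scheduled renewal covers that. What troubles me is that the plan supplies a smell and gives the animal little to see. An insect tracking an odor may finish its approach partly by eye, so a source that blends into its surroundings can lose visitors it has already attracted. Gray mesh against sorghum is such a source. The sample would probably be needlessly small, and rarely visited plants could drop off your list.

Corn earworm males appear to use brightness against foliage even at night. Please wrap each cone and collector in white cheesecloth, fastened separately so that the collector lifts off, and leave the entrance and funnel open. Replace the cloth as it darkens. The gain ranges from modest to severalfold for unknown reasons, so budget for the low end. Measure it at the outset by setting wrapped and bare traps with identical lures in replicated pairs, swapping their positions nightly.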